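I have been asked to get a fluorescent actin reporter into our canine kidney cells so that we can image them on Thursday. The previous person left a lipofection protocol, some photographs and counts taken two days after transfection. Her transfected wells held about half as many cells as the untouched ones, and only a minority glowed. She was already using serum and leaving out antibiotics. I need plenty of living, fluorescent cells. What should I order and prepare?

Those missing cells may have undergone caspase-dependent apoptosis, which gentle medium does not directly block. Stopping it could substantially raise both survival and the fluorescent fraction, so I will order the pan-caspase inhibitor Q-VD-OPh. I will add it at 100 µM in complete medium 20 minutes before the complexes and leave it there for 48 hours, including it in any fresh medium. The evidence is limited to a couple of human cancer lines, so I will check our dog cells against matched DMSO, counting floating and attached cells together.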